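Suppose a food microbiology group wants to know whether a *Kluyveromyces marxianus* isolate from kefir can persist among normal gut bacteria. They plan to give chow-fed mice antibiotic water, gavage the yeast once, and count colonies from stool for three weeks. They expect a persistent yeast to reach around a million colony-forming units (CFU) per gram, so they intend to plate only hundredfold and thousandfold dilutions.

**1. Why might this plan give the wrong answer?**

Antibiotics disturb the very community the yeast is supposed to live among, and persistence need not mean abundance. One dose of *Candida glabrata* can last three weeks in untreated mice at only about 10³ CFU/g in the cecum. That is known for ATCC 2001-derived yeast in female C57BL/6J mice, and labs differ, with some seeing clearance within days to two weeks. For a kefir yeast, it is a reason to check for sparse carriage without drugs.

**2. How should the group check?**

They should run a pilot in a few filter-top cages of acclimated, eight-week-old mice on standard chow and plain water. Borrowing the *C. glabrata* dose as a starting point, they gavage 10⁸ viable cells and give separately caged controls buffered saline. They collect stool from every mouse on days 1, 3, 7, 10, 14, 17 and 21, and take the cecum on the last day. Each sample is weighed, homogenized and plated, undiluted as well as diluted, on agar confirmed to grow their isolate.

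CFU/g = colonies × dilution factor × homogenate volume ÷ (plated volume × grams of sample).

With 40 mg in 0.8 mL and 0.1 mL spread, one colony represents 200 CFU/g. A sample holding 10³ CFU/g gives about five colonies undiluted and usually none at the planned dilutions. Less buffer or extra plates will improve sensitivity.

**3. What result would justify going ahead?**

They should record the fraction of mice positive as well as log CFU/g, remembering that early colonies may be the dose passing through. Loss of the yeast despite a viable inoculum and sensitive plating is real clearance. Antibiotics might raise the counts, but would change the question. The group should commit to a full persistence study only when most pilot mice level off and are still positive on day 21, with negative controls.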